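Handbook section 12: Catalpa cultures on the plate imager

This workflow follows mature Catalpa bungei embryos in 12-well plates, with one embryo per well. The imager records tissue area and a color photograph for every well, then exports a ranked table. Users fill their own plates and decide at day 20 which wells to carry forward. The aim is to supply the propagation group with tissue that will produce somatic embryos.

Most users would choose 2,4-D with little cytokinin and rank by area, but here that favors brown callus that later dies.

1. Use MS with 1.5 mg/L benzyladenine and 0.2 mg/L naphthaleneacetic acid, because dominant cytokinin promotes green callus.
2. Select green, compact tissue from the photographs, since it can become embryogenic later.
3. Subculture on DKW, then return to MS, keeping cytokinin dominant. DKW encourages the yellow-green intermediate, while MS supports embryogenic conversion.
4. Confirm embryo formation for each seed lot, because the evidence covers one genotype.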